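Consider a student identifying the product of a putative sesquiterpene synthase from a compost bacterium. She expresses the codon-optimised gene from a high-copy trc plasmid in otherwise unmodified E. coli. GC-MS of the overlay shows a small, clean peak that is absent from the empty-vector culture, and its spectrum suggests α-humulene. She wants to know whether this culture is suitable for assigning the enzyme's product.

The culture is suitable. Expression from trc becomes a concern when an introduced mevalonate pathway supplies farnesyl diphosphate faster than the synthase consumes it, and the excess inhibits mevalonate kinase. Such strains can benefit from T7 expression in a DE3 host. This host, however, has only its native MEP pathway, with modest precursor supply and no mevalonate kinase to inhibit. Identification also requires only a clear signal. The student should keep her construct, repeat the culture, and match the peak's retention time and mass spectrum against an authentic standard.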